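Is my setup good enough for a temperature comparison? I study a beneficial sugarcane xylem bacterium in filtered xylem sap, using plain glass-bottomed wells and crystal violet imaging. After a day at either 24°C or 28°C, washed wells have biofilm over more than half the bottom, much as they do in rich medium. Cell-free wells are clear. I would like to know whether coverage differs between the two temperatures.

Dismissing these readings as artificially low just because they come from plain glass would be a mistake. That concern arises when a xylem bacterium builds biofilm in rich medium yet leaves very little in sap. The missing plant wall may then be limiting attachment, and coating with carboxymethyl cellulose–dopamine is a sensible check. Your strain already covers most of the glass in sap, so there is no apparent failure to explain.

Keep your wells. Split each independent starter culture between the two temperatures, using the same sap batch, starting density and incubation time. Stain and wash them alike, and retain the cell-free controls.

Photograph at least ten fields per condition at positions chosen in advance. Apply one threshold, calculate stained area over total area, and average the fields for each culture. Then report the mean paired difference between temperatures with a confidence interval. Record growth as well, because temperature may change cell numbers.

Describe the outcome as coverage on glass in static sap, since absolute coverage in a flowing vessel may differ.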